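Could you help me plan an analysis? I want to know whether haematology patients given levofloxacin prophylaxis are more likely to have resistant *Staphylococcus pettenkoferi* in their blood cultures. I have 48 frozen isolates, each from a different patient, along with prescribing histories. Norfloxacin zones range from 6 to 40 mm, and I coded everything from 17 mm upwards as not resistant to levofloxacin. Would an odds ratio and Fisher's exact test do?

They would, but verify the outcome column first. Your species typically produces zones around 36 mm, and resistant isolates can produce 22–25 mm, which your coding counts as not resistant. If those fall mainly in the prophylaxis group, you could obscure the association you are seeking.

Sort by diameter and mark everything from 17 mm to about 30 mm as unresolved. Do not simply recode these as resistant. Thaw them and determine levofloxacin minimum inhibitory concentrations (MICs) by broth microdilution, scoring values above 1 mg/L as resistant under EUCAST version 15. Verify disagreements with a gradient strip, and let confirmed resistance replace the original code.

With only 48 isolates, I would ideally test them all. Some screen failures resist norfloxacin alone, and the 30 mm boundary has never been validated. Plotting zone against MIC will then show where your main cluster ends and whether resistant isolates lie between it and the cutoff.

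Finally, build your two-by-two table from the corrected categories and give the odds ratio with its confidence interval.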